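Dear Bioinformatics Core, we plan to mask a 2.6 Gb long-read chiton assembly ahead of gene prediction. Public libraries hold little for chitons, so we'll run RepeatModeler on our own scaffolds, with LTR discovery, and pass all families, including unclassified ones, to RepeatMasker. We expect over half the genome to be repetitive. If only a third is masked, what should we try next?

Dear colleagues, poor database coverage would be most people's first thought, but you're already discovering families from your own sequence. What catches my attention is that a single kind of recognition must account for every kind of repeat. Variants that don't present the expected feature vanish from such a tally. On western blots, an abundant protein can seem scarce when it bears a fatty acid, which possibly covers the antiserum's site, although an antibody directed elsewhere finds it.

Your library is the antiserum, and long satellites may be the hidden variant. The standard pipeline can leave most tandem sequence unmasked in slugs. If chitons are similar, you'd be understating repeat content, and more transposon searching might gain little.

Please send us a copy with the interspersed repeats hardmasked. We'll run Tandem Repeats Finder by scaffold, starting with `2 7 7 80 10 50 500 -d -h -l 10`, which should show whether arrays explain the gap. We'll merge its hits with RepeatMasker's, recalculate the total, and softmask your original with the combined intervals. We'll also run HiTE and give class percentages as ranges, since these depend on the pipeline even where interspersed totals coincide.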